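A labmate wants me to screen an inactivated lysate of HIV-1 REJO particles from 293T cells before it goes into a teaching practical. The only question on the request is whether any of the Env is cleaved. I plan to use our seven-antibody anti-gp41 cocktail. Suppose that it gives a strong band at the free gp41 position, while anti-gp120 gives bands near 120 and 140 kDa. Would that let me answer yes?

It would. I would need more if I were identifying the doublet or claiming complete cleavage, because with REJO from 293T cells the cocktail misses an upper band that the gp41 antibody 2F5 weakly detects. But this request asks only whether any cleavage has occurred. Free gp41 is a product of cleavage, whatever the 140 kDa band contains, so a 2F5 blot could not change my answer. I will use the cocktail at 1 µg/ml per antibody and, on seeing free gp41, report that cleaved Env is present.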